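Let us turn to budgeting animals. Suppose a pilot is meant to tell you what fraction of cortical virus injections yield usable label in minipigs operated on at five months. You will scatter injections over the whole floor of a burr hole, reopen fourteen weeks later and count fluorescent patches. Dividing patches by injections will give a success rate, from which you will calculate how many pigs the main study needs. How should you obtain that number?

Take that fraction at face value and you may request more pigs than you need. It counts an injection as successful only if it both expressed and stayed in view. In young minipigs, lateral sites end up under bone over these months, while medial sites remain visible. You cannot fix this with a correction factor, because the observations are too limited to say how often it happens.

So build the check into your pilot. Inject toward the midline side, sparing the sagittal sinus and cortical vessels, and plot every site against the vessel pattern. You need that plot even for medial injections, since no safe margin has been established.

When you reopen, track down each site before you count. If it lies beneath bone, extend the hole, resecure the window and then examine it. If it is exposed but dark, look for an opaque membrane, and remove any you find before fitting a new window.

Now divide the expressing sites by the sites you could inspect, and report any others separately. Base your animal numbers on that rate, and use the same placement and checks in the main study.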